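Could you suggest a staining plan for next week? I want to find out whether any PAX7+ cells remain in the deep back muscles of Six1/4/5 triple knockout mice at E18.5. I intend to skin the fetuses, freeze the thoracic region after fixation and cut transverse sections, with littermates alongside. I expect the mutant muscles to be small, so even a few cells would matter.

A PAX7+ nucleus appears in an image when the protein survives fixation, the antibody reaches it and the resulting signal exceeds background. A section can therefore look blank because the cells are gone or because the stain fails to show them.

The second possibility is a concern in Six1/2/4/5 quadruple knockouts briefly fixed with their skin on at E14.5. There, although the evidence goes no further than anecdote, citrate retrieval overlooks cells that cold acetone brings out. Your animals are Six1/4/5 triple knockouts, in which citrate does detect PAX7, so you can follow the routine method.

1. Dissect and skin the mutants and littermates in the same way. Give them all 30 minutes in 4% paraformaldehyde at room temperature.
2. Wash, cryoprotect in sucrose, embed and freeze. Collect 10–12 µm sections at several matched thoracic levels. This sampling deserves the most care, because a single section through a small muscle can easily miss sparse cells.
3. Retrieve in citrate at pH 6 and 95°C for 15 minutes, and allow 20 minutes for cooling.
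4. Block with 5% horse serum and 0.5% Triton. Apply your PAX7 antibody at its usual dilution, followed by the fluorescent secondary and DAPI. Process both genotypes in one batch, and leave the primary off one section of each.
5. Image everything with the same settings. Confirm that the littermates stain well and that the sections without primary show no nuclear signal.
6. Search the whole back muscle area at each level, and record the PAX7 signals that coincide with DAPI. Report the findings for each fetus separately.

There is no reason to add acetone for this genotype. Go ahead with citrate, and take specifically labeled nuclei within the muscle as evidence that PAX7+ cells remain.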